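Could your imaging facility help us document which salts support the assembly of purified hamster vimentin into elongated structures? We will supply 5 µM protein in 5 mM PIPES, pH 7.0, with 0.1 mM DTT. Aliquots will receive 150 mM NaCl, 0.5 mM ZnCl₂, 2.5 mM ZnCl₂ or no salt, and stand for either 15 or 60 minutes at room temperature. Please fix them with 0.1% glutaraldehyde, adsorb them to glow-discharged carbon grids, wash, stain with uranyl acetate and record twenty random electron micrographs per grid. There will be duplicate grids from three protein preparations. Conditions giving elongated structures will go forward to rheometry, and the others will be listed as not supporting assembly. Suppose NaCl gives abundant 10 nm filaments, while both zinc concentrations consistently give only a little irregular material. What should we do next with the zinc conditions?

The word that catches my attention is “little”. Your zinc samples contain as much vimentin as the NaCl samples, about 0.27 mg/ml, so where has it gone? The NaCl filaments show that the protein is competent and the grids adsorb it, while agreement across three preparations makes unlucky fields improbable. There is also too little DTT to tie up most of the zinc, and PIPES binds metals only weakly.

However, the NaCl control shows only that ordinary filaments survive the trip onto a grid. Your zinc solutions add very little ionic strength, so any assembly would probably depend on zinc binding and bridging the subunits. Such structures could differ greatly in size and stability. Glutaraldehyde mainly links lysines, and we cannot assume that 0.1% secures a different packing arrangement without disturbing it. Washing then removes free zinc, and acidic uranyl acetate can weaken its remaining coordination. Alternatively, thick bundles could settle in the tube or wash off the carbon.

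Either loss would leave a few irregular scraps, and would do so in every replicate at both times. Soluble oligomers or poorly adsorbed amorphous clumps could look the same, so more micrographs would not separate these possibilities. You could end up excluding from rheometry a condition that makes substantial fibres. I cannot say that zinc does make them, but these grids are weak evidence that it does not.

Please list both zinc conditions as unresolved, and let us examine fresh reactions unfixed and unwashed, in their own assembly buffer. We would assemble them in coverslip chambers alongside the NaCl and no-salt samples, and search both the liquid and the bottom surface by differential interference contrast microscopy. Since individual thin filaments would escape detection that way, please also ultracentrifuge unfixed aliquots and compare pellets and supernatants on a gel. Visible fibres would send a condition to rheometry, and protein remaining as soluble as the no-salt control would support a negative entry. Protein that pellets without visible fibres should be recorded as associated, with its shape still undetermined.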